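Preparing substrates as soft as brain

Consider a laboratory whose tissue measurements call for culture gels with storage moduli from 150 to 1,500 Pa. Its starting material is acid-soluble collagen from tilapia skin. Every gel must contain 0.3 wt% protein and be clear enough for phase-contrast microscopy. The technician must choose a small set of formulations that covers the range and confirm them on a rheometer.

Such gels are made by crosslinking the acidic solution with EDC and NHS at an NHS:EDC molar ratio of 0.1. This ratio should be fixed before any dose is chosen. Ratios of 0.5–1, although routine in coupling chemistry, give a less orderly stiffness response in this system.

Final EDC concentrations of 22, 50 and 100 mM should yield approximately 150, 800 and 1,500 Pa. A dose of 10 mM is insufficient for a stable network. Excess reagent, up to 200 mM, adds little stiffness and causes no decline.

The collagen is kept at pH 3, and neutralizing buffer is omitted because it promotes turbid fibrils. It is mixed on ice with the crosslinkers at a uniform NaCl concentration, dispensed at 2 mL per 35 mm dish and held overnight at 25 °C. Six 40-minute washes in PBS follow.

These values have a limited basis, and each lot requires calibration at 37 °C after 24 hours. An acceptable gel is transparent, with storage modulus exceeding loss modulus across a frequency sweep. The figures do not extend to preformed fibrillar gels or encapsulated cells.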